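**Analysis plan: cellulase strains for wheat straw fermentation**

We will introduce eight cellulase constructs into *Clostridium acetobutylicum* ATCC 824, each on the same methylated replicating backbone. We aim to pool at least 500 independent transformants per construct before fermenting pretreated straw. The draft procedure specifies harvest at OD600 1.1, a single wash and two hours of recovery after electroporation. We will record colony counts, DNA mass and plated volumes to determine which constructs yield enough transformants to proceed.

No construct will be excluded on counts from the draft procedure alone, because its low yield could leave usable constructs below the threshold.

**Revised procedure.** Cultures will be collected at OD600 0.2–0.25 and washed twice with ice-cold anaerobic sucrose-phosphate buffer. DMSO will be added to 10% (w/v). Each 590 µL aliquot will receive at least 10 µg of plasmid and a pulse of 2.0 kV, 25 µF and infinite resistance. Anaerobic recovery in 2×YTG at 37°C will last no less than four hours. These changes will be applied as a set, their separate contributions being unknown.

**Local comparison.** The expected increase is approximately 3,000-fold, but because outcomes are not uniform across laboratories, we will first run both procedures on one preparation of empty backbone. Efficiency will be calculated as colonies ÷ (µg of DNA × fraction of the transformation plated).

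**Decision rule.** We will adopt the revision if it is clearly superior and a second cell batch agrees, and otherwise retain the draft. If both perform poorly, we will examine methylation and oxygen exposure. All eight constructs will then be assessed against the threshold using the selected procedure.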